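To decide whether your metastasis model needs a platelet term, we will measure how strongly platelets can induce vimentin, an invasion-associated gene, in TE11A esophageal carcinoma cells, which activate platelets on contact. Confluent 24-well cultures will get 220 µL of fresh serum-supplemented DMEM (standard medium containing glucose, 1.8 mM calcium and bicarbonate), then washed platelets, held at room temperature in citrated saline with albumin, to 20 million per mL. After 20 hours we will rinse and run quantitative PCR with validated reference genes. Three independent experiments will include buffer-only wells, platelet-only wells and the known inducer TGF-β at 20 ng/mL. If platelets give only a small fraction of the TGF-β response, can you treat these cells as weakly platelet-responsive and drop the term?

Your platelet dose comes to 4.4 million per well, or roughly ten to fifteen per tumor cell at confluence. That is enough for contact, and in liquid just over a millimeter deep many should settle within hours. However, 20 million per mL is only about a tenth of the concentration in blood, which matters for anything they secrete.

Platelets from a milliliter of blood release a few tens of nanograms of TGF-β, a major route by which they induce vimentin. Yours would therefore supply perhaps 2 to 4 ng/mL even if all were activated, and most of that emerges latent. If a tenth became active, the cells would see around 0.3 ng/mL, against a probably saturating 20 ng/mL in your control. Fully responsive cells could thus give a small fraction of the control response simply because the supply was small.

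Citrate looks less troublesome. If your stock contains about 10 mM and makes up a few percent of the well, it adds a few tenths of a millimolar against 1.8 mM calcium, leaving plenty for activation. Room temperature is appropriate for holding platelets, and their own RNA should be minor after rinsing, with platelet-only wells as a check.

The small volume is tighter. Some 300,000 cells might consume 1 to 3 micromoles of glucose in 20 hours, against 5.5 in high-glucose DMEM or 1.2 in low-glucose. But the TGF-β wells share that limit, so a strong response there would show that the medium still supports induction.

What those wells cannot show is whether the medium suits the platelets. Yours go from citrate into nearly 1.8 mM calcium well before they land on a cell. There is enough for activation, but could there be too much? No calculation from your protocol answers that. It has been found experimentally that this much calcium can suppress the vimentin response, probably because platelets activate too early. Adding EGTA at about 2 mM can improve induction, although exceeding 3 mM can all but erase it. That rests on little evidence, so your own optimum needs measuring.

I would keep the term for now and compare 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, added immediately before the platelets. Choose the dose giving the strongest induction without disturbing your controls or detaching cells. If the response is still small there, try a blood-like platelet count under that condition to exclude limited supply. I am fairly sure the present design could understate the response, though I cannot say by how much.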